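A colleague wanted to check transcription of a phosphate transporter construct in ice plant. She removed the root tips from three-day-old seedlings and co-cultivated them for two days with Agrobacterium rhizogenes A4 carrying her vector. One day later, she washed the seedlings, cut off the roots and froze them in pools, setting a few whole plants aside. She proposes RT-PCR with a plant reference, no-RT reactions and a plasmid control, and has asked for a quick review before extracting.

Go ahead and extract RNA from the frozen roots. They are a suitable sample for this experiment.

Root harvests become a problem when young ice plant seedlings are treated with A. tumefaciens EHA105. That strain gives expression mainly in cotyledons and none that GUS staining can detect in roots, despite the benefit of cutting the tip. In that situation one collects cotyledons. She used A. rhizogenes A4, which gives expression in both roots and cotyledons in nearly all seedlings infected at this age, so there is no reason to change organs.

Her timing is also right. Expression is common one to two days after co-cultivation and is lost from most seedlings within about a week.

She should keep each pool within column capacity and run the controls she listed. A transgene band that is absent from the no-RT reaction can be read in the usual way. The evidence for A4 is modest and relies on a reporter without an intron, so an intron-GUS stain would be a sensible check if the result is unexpectedly negative.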